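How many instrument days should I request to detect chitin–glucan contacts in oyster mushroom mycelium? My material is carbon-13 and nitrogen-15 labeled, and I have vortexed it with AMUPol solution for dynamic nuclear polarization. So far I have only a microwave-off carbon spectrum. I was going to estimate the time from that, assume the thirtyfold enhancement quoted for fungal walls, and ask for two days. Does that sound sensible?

Don't book yet. Vortexed mycelium may give no enhancement however long you mix, probably because the radical stays too far from the wall polymers. Time scales as 1/ε², so your estimate could be about 900 times too short.

Grind about 5 mg of moist mycelium in 50 µL of your radical solution (10 mM) for 10–15 minutes. The thirtyfold figure applies to ground material, and support for it across species is thin. Measure ε = I(on)/I(off) on the wall peaks at 99–105 ppm, ignoring glycerol, and base your request on that value.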